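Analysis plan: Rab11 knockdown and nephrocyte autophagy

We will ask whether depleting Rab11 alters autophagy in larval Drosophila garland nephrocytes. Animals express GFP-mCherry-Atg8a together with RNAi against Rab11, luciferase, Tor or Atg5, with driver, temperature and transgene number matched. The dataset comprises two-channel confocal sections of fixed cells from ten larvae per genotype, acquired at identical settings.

The primary outcome will be mean background-subtracted GFP over the whole cell, averaged per larva and divided by the mean of the luciferase larvae. Values below one will be interpreted as increased autophagy, and values above one as decreased autophagy.

Puncta and red/green ratios will not be scored, since apparently rapid reporter breakdown in these cells leaves neither large autophagosomes nor dependable mCherry.

Because findings vary among laboratories, we will interpret Rab11 only after verifying that Tor knockdown lowers GFP and Atg5 knockdown raises it.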